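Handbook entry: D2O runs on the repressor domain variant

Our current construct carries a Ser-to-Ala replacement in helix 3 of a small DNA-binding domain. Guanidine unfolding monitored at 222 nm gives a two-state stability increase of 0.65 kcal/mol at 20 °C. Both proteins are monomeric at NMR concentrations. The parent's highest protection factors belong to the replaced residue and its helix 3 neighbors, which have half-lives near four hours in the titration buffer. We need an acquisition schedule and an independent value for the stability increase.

1. Compare the site with the parent's protection map. A CD fit can exaggerate the global gain when a change firms up a loose helix outside the slow-exchanging core, since ellipticity includes that helix regardless of what the core does. Here the replaced residue belongs to the best-protected segment. Take the CD value at face value and proceed normally.

2. Predict the slowing from exp(ΔΔG/RT). At 20 °C, RT is 0.583 kcal/mol, giving a factor of about three and a variant half-life near 12 hours. This works because amides that exchange through complete unfolding track the unfolded population.

3. Transfer both proteins into one batch of deuterated buffer, matched to the titration conditions. Record the temperature and final pH reading, because both affect chemical exchange and a mismatch could imitate a stability change.

4. Give each protein its own schedule. After an immediate reference spectrum, collect serial two-dimensional spectra from 1 to 12 hours for the parent and from 3 to 36 hours for the variant. These periods cover most of each decay. Add a later spectrum to establish each baseline.

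5. Fit the peak heights to I(t) = A exp(−kt) + C. Leave out overlapping peaks, whose decays mix different rates.

6. Divide each intrinsic rate by the fitted rate to obtain the protection factor, PF. Recalculate intrinsic rates for the variant, because serine and alanine affect nearby exchange chemistry differently.

7. Verify that core rates follow intrinsic rates at a second pH where stability is similar. This establishes the EX2 regime, which is required for converting protection into free energy.

8. Report the mean of RT ln(PF_variant/PF_parent) over the most protected amides, with its uncertainty, beside the CD result. Exclude weakly protected sites from that mean, since they also exchange through local openings. For this construct, the two estimates should agree within error.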